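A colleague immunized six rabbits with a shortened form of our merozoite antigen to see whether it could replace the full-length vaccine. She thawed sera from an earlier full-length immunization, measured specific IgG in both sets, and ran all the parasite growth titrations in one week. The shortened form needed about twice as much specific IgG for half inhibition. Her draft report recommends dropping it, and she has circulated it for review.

Dropping it now would blame the antigen for a gap that could belong to the rabbits. Limited evidence indicates that cohorts can differ two- to threefold in specific IgG potency on an identical vaccine, and testing them together does not cancel this. She should label the result exploratory, randomize one batch to both forms and negative controls, and judge from those concurrent groups. The thawed sera can then reveal drift or storage damage against their original values or, if unchanged, a cohort or lot effect against the fresh full-length group.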